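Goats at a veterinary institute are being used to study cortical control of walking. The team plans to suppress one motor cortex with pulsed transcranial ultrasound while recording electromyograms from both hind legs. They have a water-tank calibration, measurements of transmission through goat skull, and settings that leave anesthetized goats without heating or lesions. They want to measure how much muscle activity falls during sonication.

The recorded amplitude reflects ordinary walking, neuromodulation and any reaction to being sonicated. The percentage change, 100 × (amplitude − baseline) / baseline, accounts for ordinary walking but leaves the other two mixed. Because suppression may amount to a few percent, one startled movement can swamp it. The reaction must therefore be eliminated before recording.

Can a suitable dose be calculated? Brain pulse-average intensity equals free-water intensity times skull transmission, and multiplying by duty cycle gives the temporal average. Neither describes what the goat perceives. The scalp, one possible source of sensation, lies ahead of the skull's attenuation, and anesthesia conceals reactions altogether.

It follows that tolerance must be observed in each awake goat. Apply about ten seconds of pulsing, decrease the intensity if it shakes its head or starts, and repeat until it does neither. Sheep often need about a third of the anesthetized intensity, roughly 5 W/cm² in situ, and can still show suppression. That figure is tentative and may not hold for goats. Verify a reversible contralateral decrease at each final dose against no-ultrasound and equal-intensity off-target sessions.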